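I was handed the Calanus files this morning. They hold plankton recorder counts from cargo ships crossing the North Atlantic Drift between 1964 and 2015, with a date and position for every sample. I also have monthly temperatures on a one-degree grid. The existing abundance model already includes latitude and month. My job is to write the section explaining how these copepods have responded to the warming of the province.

First I need to know whether these samples saw any warming. In this province I should expect flat or even falling temperatures along the tows, because sampling bias can swallow the entire signal. Routes sliding westward could do that, and latitude wouldn't catch it, though that cause is unconfirmed. I'll regress gridded temperature on month, centered latitude and year twice, once for towed cell-months weighted like my counts and once for the whole province. Then I'll compare year slopes and intervals. If they disagree, I'll describe Calanus at the sampled locations and leave the warming explanation open.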